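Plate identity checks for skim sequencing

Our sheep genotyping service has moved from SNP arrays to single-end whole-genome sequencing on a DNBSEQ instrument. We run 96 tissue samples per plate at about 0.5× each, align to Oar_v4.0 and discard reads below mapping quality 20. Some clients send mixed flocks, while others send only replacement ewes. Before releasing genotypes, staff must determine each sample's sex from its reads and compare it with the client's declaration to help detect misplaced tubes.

1. **Calculate Rx for every well.** Normalise read counts by chromosome length, divide the X result by each autosomal result, and average the 26 quotients. Their standard deviation divided by √26 gives SE. Using ratios removes differences in library yield.

2. **Plot the values before applying any threshold.** Alignment to Oar_v4.0 tends to put ewes near 0.74 and rams near 0.42. Human settings, which require intervals above 0.80 or below 0.60, would therefore fail typical ewes. The reference is the suspected cause, so do not expect a new sequencer or a top-up run to restore 1.0 and 0.5.

3. **Confirm that there are two modes.** Process known rams and ewes alongside any plate that shows only one. Otherwise, clustering will split an all-ewe submission into two meaningless groups.

4. **Find the centres using k-means with k = 2.** Treat the higher cluster as XX. It should lie at roughly double the lower, because the difference in copy number largely survives the shift.

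5. **Set both thresholds inside the observed gap.** This step has the greatest effect on how many ewes pass. Start with Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY. Report other wells as undetermined, so that doubtful samples are not forced into a class.

6. **Verify the thresholds on controls, then check declarations.** The starting values rest on limited evidence from one pipeline. If rams pass while declared ewes form a tight unassigned group, revisit the thresholds before querying the client.

7. **Hold mismatches and wells outside both clusters.** The former may be swaps, while the latter may contain mixed tissue or unusual chromosomes. A precise value near 0.74 from a declared ewe needs no follow-up.

8. **Recalibrate after changing the assembly or filters.** Either can move the clusters.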